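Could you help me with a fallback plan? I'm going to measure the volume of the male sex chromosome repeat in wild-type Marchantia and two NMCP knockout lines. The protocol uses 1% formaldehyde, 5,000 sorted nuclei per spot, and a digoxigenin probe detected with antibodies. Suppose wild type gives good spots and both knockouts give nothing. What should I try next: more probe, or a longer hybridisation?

Before changing either, notice that you are asking one probe to reach its site in crosslinked structures that may be packed quite differently. Binding reports only the sites left open, so darkness can conceal plenty of target. Huntingtin protein clumps can look hollow with one antibody while another stains them throughout, probably because the first one's site is less available inside.

Your blank nuclei could be like those dark centres. Crosslinks may stop the DNA strands separating or keep the probe out, though neither explanation is tested. You could spend weeks on the probe, or decide that the repeat is gone, and miss the phenotype.

In Marchantia lacking NMCP, fixation that serves wild type can abolish the signal even from this abundant repeat. So try less formaldehyde first. Fix fresh tissue from all three lines at 0.1%, which is 250 µL of 16% stock in 40 mL, for thirty minutes under vacuum. That is a working value with no claim to be optimal, so include 0.3% and 1%. If the knockouts stay blank, probe chromosome spreads fixed in 3:1 ethanol and acetic acid, where a signal would rule out loss of the target. Measure volumes only at one shared concentration that leaves nuclei intact and gives high, comparable detection in every line.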